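After a few weeks, a dish of mouse marrow can be crowded with mast cells, whose granules probably explain their habit of catching antibodies indiscriminately. Controls without the antibodies miss this, and the cells acquire false identities. Irrelevant antibodies expose the mistake.

Fruit flies offer a counterpart. Overproducing a protein in their clock cells can redistribute daily activity, but so can overproducing unrelated ones, possibly through cellular strain. Flies making no extra protein cannot reveal that. In both cases, merely having something there imitates a specific action.

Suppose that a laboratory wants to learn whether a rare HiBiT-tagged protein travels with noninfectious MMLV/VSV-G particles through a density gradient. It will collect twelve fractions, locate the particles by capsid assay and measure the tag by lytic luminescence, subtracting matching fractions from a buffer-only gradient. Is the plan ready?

Again the control is empty where it should be a near twin, so generic effects will look specific. The particles take the place of the antibody or extra protein. Any light they cause will peak with the capsid, creating exactly the association being sought.

And untagged MMLV/VSV-G particles do give light in this assay, for reasons not yet established, while buffer and untransfected medium give almost none. The laboratory should first add gradients of about three independent untagged preparations. Fraction by fraction, it should subtract their signal, scaled to capsid content, and accept a peak only where the remainder exceeds three standard deviations of those controls.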